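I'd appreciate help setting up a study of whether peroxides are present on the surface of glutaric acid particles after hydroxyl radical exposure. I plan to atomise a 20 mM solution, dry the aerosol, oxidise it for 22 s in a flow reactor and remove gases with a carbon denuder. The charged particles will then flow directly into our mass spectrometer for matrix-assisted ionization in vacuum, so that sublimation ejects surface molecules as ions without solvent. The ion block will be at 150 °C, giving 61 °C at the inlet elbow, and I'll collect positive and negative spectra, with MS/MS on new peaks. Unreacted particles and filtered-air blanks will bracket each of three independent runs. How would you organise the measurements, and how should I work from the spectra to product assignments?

Let's follow a glutaric acid molecule on the particle surface. As the droplet dries, it should settle into a solid, provided we keep the humidity very low. During its 22 s in the reactor, OH may remove a hydrogen, and oxygen then adds to give a peroxy radical. That can become a ketone, alcohol, hydroperoxide or peroxide dimer. The denuder removes gases while our product rides through on its particle, with no storage or solvent to degrade it.

Does a peroxide survive the inlet? It passes the 61 °C elbow and hotter block in well under a second, cooled by sublimation. Ordinary peroxide bonds take hours or longer to break thermally at 61 °C, and typically minutes or longer even at 150 °C. Wholesale loss is unlikely, and sublimation of the outer layers favours the molecules we want.

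Could it leave with a partner and fool us? A ketone clustered with an alcohol has exactly the peroxide dimer's formula, C10H14O10. Such clusters are plausible, but should separate at low collision energy, as the parent acid's dimer at m/z 263 does. Your MS/MS can test this.

So we can proceed as planned. For each run, we record filtered air, unreacted particles, oxidised particles, unreacted particles and air again in both polarities, keeping flows and particle loading steady. We subtract backgrounds, normalise to the parent and retain peaks that follow oxidation. In negative mode, we expect the parent at m/z 131, ketone at 145, alcohol at 147, hydroperoxide at 163 and dimer at 293. Ammonium adducts, if present, should corroborate these at 150, 164, 166, 182 and 312. Loss of H2O2 (34 Da) supports a hydroperoxide over the isomeric diol, while a dimer that survives gentle collisions and then gives O–O cleavage fragments supports ROOR. We report these as supported assignments, with intensities as relative signals.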